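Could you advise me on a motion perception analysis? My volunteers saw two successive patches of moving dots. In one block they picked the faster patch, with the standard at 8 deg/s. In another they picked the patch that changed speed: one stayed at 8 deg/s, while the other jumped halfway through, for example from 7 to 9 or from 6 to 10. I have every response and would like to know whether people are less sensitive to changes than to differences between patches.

Score the jump from 7 to 9 as 1 deg/s, its end speed minus the standard. A volunteer can answer correctly without seeing any jump, simply by picking the patch that finishes faster. Scoring the full 2 deg/s makes someone doing this with ordinary sensitivity look twice as bad, and dividing by the starting speed exaggerates the gap further.

For each volunteer, fit change accuracy against d = v_end − 8 and ordinary accuracy against Δ = v_test − 8. Read both thresholds at the same accuracy, say 75%, and plot d/8 beside Δ/8. Give the full jump only as a labelled second analysis.

Then estimate d/Δ within volunteers, with a confidence interval. With equal, independent Gaussian noise on each speed estimate, comparing end speeds predicts 1, and comparing the changes within the patches predicts 0.71. A ratio reliably above 1 suggests a cost beyond scoring.

Evidence about which strategy people use is modest, and matching thresholds would not settle it. To isolate the jump itself, vary base speeds enough between patches that comparing their endpoints becomes useless.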